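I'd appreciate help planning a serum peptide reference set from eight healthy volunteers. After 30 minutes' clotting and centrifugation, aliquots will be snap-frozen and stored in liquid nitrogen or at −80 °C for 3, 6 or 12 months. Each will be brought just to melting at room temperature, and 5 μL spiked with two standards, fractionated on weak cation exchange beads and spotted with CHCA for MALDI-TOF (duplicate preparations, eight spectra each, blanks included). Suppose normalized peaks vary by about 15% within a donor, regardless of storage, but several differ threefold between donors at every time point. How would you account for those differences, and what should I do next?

I'm comparing a threefold spread between donors with about 15% variation within each. That 15% already includes storage, thawing, bead preparation and spotting, so whatever separates the donors was almost certainly there before freezing.

I first wonder about thawing just to melting, because frozen serum develops concentration gradients and an unmixed 5 μL sample could be unrepresentative. But that error would vary among aliquots, and it wouldn't repeatedly raise the same few peaks in the same people. I'd mix gently once the ice has gone, without blaming thawing for this pattern.

Could differences in bead competition or ion suppression be responsible? Those can be consistent within a donor, but suppression large enough to give threefold changes would probably disturb the standards or many other peaks too. If those look comparable, I consider it unlikely, although I wouldn't equate threefold intensity with exactly threefold concentration.

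Then I think about clotting, since many serum peptides are generated by proteases in the tube, and all aliquots from a draw share that history. A substantial processing delay could shift sensitive fragments severalfold. With clotting fixed at 30 minutes, though, small handling differences are a less likely explanation than the donors' own precursor levels and protease activities.

I'd therefore read these as real differences between the donors' sera, preserved equally well at −80 °C and in liquid nitrogen over the 3–12 months tested. I'd use −80 °C for convenience, keep individual donor profiles, and make a pool for quality control. Next I'd identify the variable peaks by MS/MS, looking for sequence variants or related cleavage products, and take fresh draws under the same conditions to learn whether they are lasting personal traits or reflect that day's physiology. I'd record them as variation among healthy people and add donors before setting reference limits.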